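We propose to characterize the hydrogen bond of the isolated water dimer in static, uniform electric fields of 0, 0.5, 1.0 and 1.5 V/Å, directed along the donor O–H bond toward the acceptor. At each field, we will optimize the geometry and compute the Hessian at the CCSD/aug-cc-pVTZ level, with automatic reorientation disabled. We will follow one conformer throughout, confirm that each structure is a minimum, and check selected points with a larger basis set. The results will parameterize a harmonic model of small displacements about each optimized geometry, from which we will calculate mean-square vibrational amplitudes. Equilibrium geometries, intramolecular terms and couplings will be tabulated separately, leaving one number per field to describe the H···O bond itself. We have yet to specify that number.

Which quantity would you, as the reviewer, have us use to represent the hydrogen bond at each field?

The number you choose will sit in a harmonic model alongside separately tabulated intramolecular terms and couplings, and that use largely determines what it must be. Binding energy, bond length and electron density at the bond critical point all describe a hydrogen bond, but none supplies the curvature the model needs. The intermolecular stretching frequency comes closer, although it depends on masses and mixes several motions.

The serious candidates are the diagonal H···O force constant in internal coordinates and the relaxed force constant, which is the reciprocal of the corresponding diagonal element of the inverse Hessian. The relaxed constant is attractive for comparing bond strengths because it does not depend on how the other coordinates are chosen. However, it already includes their adjustment as the bond stretches. Placing it beside your explicit couplings would count that adjustment twice, and I would expect the model to be too soft and its amplitudes too large.

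The usual objection to the diagonal constant is its dependence on the coordinate set. That does no harm here, because you retain the couplings, and the complete matrix gives the same physical amplitudes in any consistent, complete set. Your plan also addresses conformer switching and unstable structures by following one conformer and confirming each minimum. At the strongest field, diffuse functions could begin to describe escaping electron density, but the larger basis check is the appropriate way to reveal such sensitivity.

The field does introduce one matter of bookkeeping. Two overall rotations become restrained rocking motions that can couple to the stretch, so routinely projecting out all rotations would discard part of your model.

I would therefore use, with considerable confidence, the unrelaxed diagonal H···O stretching force constant, meaning the second derivative of the energy with respect to that distance at each optimized geometry, with the other coordinates fixed. Take it and the couplings from the same nonredundant coordinate set at every field, including the two orientation angles when the field is on.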